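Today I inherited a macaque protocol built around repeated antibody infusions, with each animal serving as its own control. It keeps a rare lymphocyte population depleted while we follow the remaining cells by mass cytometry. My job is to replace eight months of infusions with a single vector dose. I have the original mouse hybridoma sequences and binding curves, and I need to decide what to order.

I'll order the mouse variable domains unchanged on rhesus IgG1-LS, in AAV9 with three miR-142 target sites, and pilot 3 × 10^12 genome copies/kg intramuscularly without immunosuppressants. That format can deplete for months. My instinct was to graft the frameworks, but that risks affinity, and the instinct comes from heavily mutated HIV antibodies, which may greatly exaggerate rejection risk. Evidence for the shortcut is narrow, so I'll track serum antibody, anti-drug antibodies, and cell counts. I'll redesign if a growing response accompanies vanishing antibody and rebounding cells.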